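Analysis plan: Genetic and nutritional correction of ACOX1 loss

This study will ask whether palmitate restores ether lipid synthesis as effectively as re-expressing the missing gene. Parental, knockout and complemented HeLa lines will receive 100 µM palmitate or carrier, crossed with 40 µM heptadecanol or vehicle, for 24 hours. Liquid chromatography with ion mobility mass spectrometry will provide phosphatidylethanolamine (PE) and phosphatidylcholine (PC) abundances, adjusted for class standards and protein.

A pooled ether lipid endpoint is the usual choice, but it mixes different responses. Palmitate is expected to restore knockout ether PE almost completely, leave knockout ether PC unaltered, and substantially reduce parental ether PC. Pooling would understate fold recovery while lowering the benchmark.

The primary endpoint will therefore be PE(O-39:7) abundance with heptadecanol minus that with vehicle. Rescue will mean an increase within the knockout, interpreted against parental and complemented lines with and without palmitate. PC(O-37:4) will remain a separate secondary endpoint. Because prior evidence is limited, we will inspect both classes in every line.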